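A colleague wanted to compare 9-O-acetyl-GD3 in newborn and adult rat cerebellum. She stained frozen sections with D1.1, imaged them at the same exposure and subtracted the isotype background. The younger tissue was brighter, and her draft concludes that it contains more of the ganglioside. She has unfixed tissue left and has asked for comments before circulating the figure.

The staining alone cannot support that conclusion, because an isotype control does not reveal which molecules carry the epitope. In pre-B leukemia lysates, D1.1 detects numerous proteins, with bands near 75 and 100 kDa, the latter attributed to sialylated nucleolin. Cerebellum may differ, so she should blot lysates from both ages with D1.1. This is informative because 9-O-acetyl sialic acid on proteins can withstand the gel and transfer. To compare the ganglioside itself, she should run thin-layer immuno-overlays of lipid extracts prepared without alkali. Meanwhile, the legend should say "D1.1 immunoreactivity."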